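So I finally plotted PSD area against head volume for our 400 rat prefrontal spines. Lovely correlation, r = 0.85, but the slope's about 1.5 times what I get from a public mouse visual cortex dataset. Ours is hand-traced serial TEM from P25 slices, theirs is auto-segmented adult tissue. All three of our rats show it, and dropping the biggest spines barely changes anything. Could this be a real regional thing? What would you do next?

It could be regional, but I'd bet on methods first, since region is confounded with segmentation, preparation, age and species. Agreement across three rats doesn't exclude a shared bias.

Start with what was measured. Automated datasets often report cleft size or contact area rather than traced PSD area, and may include the neck in spine volume, which flattens the slope. I'd hand-trace 30 to 50 of their spines across the size range using your rules, then compare each variable with its automated value. If the gap closes, you have your answer.

Compare fixation too. Immersion fixation and conventional dehydration of slices can shrink heads while sparing PSDs, enough to explain your slope if their tissue was perfused. This doesn't hold for every preparation, so before rescaling, measure heads and PSDs separately in slices split between your protocol and high-pressure freezing.

Next, check your pixel calibration and estimate section thickness by the cylindrical mitochondria method. Thickness errors partly cancel between area and volume, so also look at how you handle obliquely cut PSDs. Refit both datasets identically on log-log axes over a shared size range, with animal accounted for, to distinguish a constant scale factor from a different exponent.

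If the difference survives, age and slicing remain good candidates, because P25 spines are still maturing and slice preparation alters synapses. The cleanest test is to trace about 100 spines per region per rat from prefrontal and visual cortex in the same animals, matching layer and preparation. Check for leftover visual cortex before starting a new cohort.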